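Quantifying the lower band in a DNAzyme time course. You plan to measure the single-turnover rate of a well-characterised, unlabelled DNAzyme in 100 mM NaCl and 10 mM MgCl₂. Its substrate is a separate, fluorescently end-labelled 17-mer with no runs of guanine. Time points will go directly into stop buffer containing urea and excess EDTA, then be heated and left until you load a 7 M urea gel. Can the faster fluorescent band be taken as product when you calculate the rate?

Yes. A faster band can mislead when the strand being detected is guanine-rich or of unknown sequence. Salt carried into the loading sample lets some guanine-rich DNA fold within minutes of cooling, and it then stays folded in 7 M urea and runs like a shorter molecule. In a selection, such uncut strands can be recovered with the product and take over the pool. That work calls for desalting, five minutes at 90 °C, immediate loading and evidence of both fragments.

Here the only visible molecules are the substrate and its labelled fragment, and neither has the guanines for that fold. The DNAzyme carries no label, so it contributes no fluorescent band wherever it runs. Nothing will be excised or amplified. Use the ordinary procedure.

1. Anneal the substrate with an excess of DNAzyme in buffer without magnesium, and bring it to the reaction temperature. Remove a zero-time sample.

2. Start the reaction with magnesium. Take aliquots at intervals that cover both the early rise and the plateau.

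3. Mix each aliquot directly into stop buffer, making sure that EDTA exceeds magnesium in the final mixture.

4. Heat the stopped samples to separate enzyme from substrate, and load them when the series is complete. Include a no-enzyme control and a marker of the expected product length.

5. Scan the fluorescence without saturating the detector, and subtract the local background from each band.

6. Calculate the fraction cleaved in each lane as F = P/(P + S), where P is the signal in the faster band and S is that in the full-length band.

7. Fit F(t) = F₀ + (Fmax − F₀)(1 − exp(−kt)), where F₀ is the starting fraction and Fmax is the plateau, and inspect the residuals.

Keep the direct quench, count the faster band as product, and report k as the observed rate constant.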